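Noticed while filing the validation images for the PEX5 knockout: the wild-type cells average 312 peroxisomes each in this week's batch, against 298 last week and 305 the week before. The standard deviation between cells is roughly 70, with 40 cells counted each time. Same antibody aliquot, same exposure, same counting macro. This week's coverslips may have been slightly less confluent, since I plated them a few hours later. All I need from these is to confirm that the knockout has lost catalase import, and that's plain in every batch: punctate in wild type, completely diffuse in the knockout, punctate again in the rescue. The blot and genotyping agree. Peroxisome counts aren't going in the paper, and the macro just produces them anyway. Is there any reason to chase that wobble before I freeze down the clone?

No, go ahead and freeze the clone. With a standard deviation of 70 and 40 cells, each mean has a standard error of about 11, so 298, 305 and 312 agree as well as you could expect from sampling the same population three times. There is no difference for the later plating to explain.

Your validation rests on catalase import being lost in the knockout and restored by the rescue, and you have that in every batch, with the blot and genotyping in agreement. Bank some matched parental and rescue cells at the same time, so that future experiments can start from similar passages.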